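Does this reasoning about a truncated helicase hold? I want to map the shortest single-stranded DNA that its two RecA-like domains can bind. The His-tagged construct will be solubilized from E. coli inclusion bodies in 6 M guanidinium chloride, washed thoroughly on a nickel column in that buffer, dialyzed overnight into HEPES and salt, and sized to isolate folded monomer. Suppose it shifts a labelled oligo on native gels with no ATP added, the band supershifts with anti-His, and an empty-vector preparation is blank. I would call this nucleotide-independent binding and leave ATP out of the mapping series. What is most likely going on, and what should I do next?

The main way to be wrong about nucleotide independence would be for ATP or ADP to travel with the protein from E. coli. That can happen in a native purification, but 6 M guanidinium unfolds the binding pocket, and thorough washing of the immobilized chain lets the released nucleotide flow away. Overnight dialysis and sizing remove more, and the refolding buffer supplies none. Bound host nucleic acid should largely be lost in the same wash.

A host DNA-binding protein could also accompany the preparation. The blank empty-vector sample argues against this, although imperfectly, since it lacks comparable inclusion bodies. The anti-His supershift is stronger evidence because it places the tagged protein in the complex. Refolding could produce sticky aggregates, but sizing removes most of those. Some monomer may remain misfolded, which would mainly reduce the active fraction and weaken the apparent affinity.

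The observation is also mechanistically ordinary. In many helicases, single-stranded DNA lies across both RecA-like domains without nucleotide, while ATP binding and hydrolysis change the grip and drive movement. ATP might alter the footprint, but that is a separate question from the minimum length bound in its absence.

Finally, the complex must survive the gel. Short oligos tend to dissociate faster, so they could bind in the tube and still run as free DNA, making the minimum look too long. This affects the mapping endpoint without weakening the positive shift.

The construct very likely binds single-stranded DNA without nucleotide, so the reasoning holds and the series can proceed without ATP. Titrate protein against a set such as oligo(dT) from 4 to 20 nucleotides and find where affinity falls sharply. As the one precaution, test lengths around that boundary as unlabelled competitors of the longer probe, which does not require their own complexes to survive electrophoresis. Report the result as the minimum for the nucleotide-free construct.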